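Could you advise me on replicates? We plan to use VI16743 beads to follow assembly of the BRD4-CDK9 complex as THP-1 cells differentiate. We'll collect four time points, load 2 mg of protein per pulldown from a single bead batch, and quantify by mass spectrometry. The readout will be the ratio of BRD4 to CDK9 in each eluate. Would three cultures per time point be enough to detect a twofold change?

Most people would worry about drifting bead capacity, but your single batch largely takes care of that. My concern is that the ratio assumes one protein can reach the beads only by holding on to another. Small molecules often fit pockets outside their intended family, and when the presumed passenger binds for itself, its recovery no longer measures the partnership.

In your case, the ligand probably occupies BRD4's acetyl-lysine pockets as well as kinase sites. Your ratio would then overstate association, and a mere rise in BRD4 abundance could pass for assembly. More cultures would only make that mistake more precise.

VI16743, like several chemically unrelated kinase inhibitors, enriches BRD2, BRD3 and BRD4 together, although the first two lack the motif that recruits CDK9. Treat all three as putative direct binders until competition says otherwise. Finding CDK9 beside them proves little, since broad-spectrum beads capture it anyway, and a ligand needs no recognizable acetyl-lysine mimic to bind.

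Before fixing the replicate number, split one lysate between separate dose series of free VI16743, a BET bromodomain inhibitor such as JQ1, and a selective CDK9 inhibitor. Direct binding should show as BRD4 leaving with JQ1 but staying when CDK9 is displaced. In that event, switch to CDK9 immunoprecipitation and base your replicates on its variability. Keep the bead ratio only if BRD4 tracks CDK9 under kinase-selective competition.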